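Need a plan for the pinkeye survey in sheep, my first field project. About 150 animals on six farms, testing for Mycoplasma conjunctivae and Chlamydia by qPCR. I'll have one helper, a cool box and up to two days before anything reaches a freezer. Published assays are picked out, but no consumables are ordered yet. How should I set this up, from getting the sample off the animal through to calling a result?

I'd collect flocked swabs into a DNA stabiliser such as DNA/RNA Shield, which makes two days unfrozen safe.

1. Order about 350 small flocked swabs and prefilled tubes. These swabs are gentler than cervical cytology brushes and can recover more conjunctival DNA, though that's uncertain in sheep. Trial the workflow first, checking reference gene Cts.
2. Sample about 25 sheep per farm, recording eye signs and recent antibiotics.
3. While your helper holds the head, rotate a swab inside each lower eyelid for five seconds, avoiding the cornea. Pool both eyes unless you need separate results.
4. Change gloves between sheep, disinfect boots between farms and take a field blank at each.
5. Keep tubes cool, then freeze at −20 °C.
6. Column-extract 200 µL, keeping the remainder.
7. Run duplicates with positive controls, blanks and a sheep reference gene.
8. Call positives when both wells meet the assay's cutoff, repeat discordant results and accept negatives only if the reference gene passes.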